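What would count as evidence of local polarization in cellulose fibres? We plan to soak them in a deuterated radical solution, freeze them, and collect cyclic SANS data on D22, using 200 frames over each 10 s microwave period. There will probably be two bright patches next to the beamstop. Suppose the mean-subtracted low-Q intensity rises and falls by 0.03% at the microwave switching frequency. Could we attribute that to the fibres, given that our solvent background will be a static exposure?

You couldn't on that evidence alone. With this timing, the detector system itself modulates leaked beam by up to roughly 0.1%. The modulation repeats with the frames, so neither mean subtraction nor a static background removes it. A time-dependent background can rival your signal at low Q, most likely because the modulation spreads along the wires.

Start by reducing those patches, and don't use them for normalization unchecked. Then run the solvent through exactly the fibres' microwave cycle, with the same trigger, frames, geometry and beamstop, to similar statistical precision. Verify that it reproduces the oscillation in the patches.

Put the two runs on the same scale. For each, let Z be the intensity in frame k minus the cycle mean, and evaluate C = 0.01ΣZ cos(2πk/200) and S = 0.01ΣZ sin(2πk/200). Mapping atan2(S,C) across the bright pixels helps locate the artefact, whose phase advances regularly between rows.

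Finally, subtract the solvent's C and S from the fibres' at each Q, which assumes the detector is stable between runs. Base your claim on the oscillation that remains.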